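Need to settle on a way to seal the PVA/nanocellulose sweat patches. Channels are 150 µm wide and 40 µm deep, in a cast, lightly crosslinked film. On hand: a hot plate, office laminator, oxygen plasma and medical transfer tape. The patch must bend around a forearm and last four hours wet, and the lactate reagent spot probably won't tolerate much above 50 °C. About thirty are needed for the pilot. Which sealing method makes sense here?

Use the medical transfer tape with a thin, flexible cover, such as 25 to 50 µm polyurethane or PET. It seals at room temperature, bends well, and thirty patches is an afternoon's work. Heat sealing would endanger the reagent, and plasma alone is unlikely to give a bond that survives PVA swelling.

Laminate the tape to the cover first and punch the inlets and vents. Spot and dry the reagent, then apply the cover to the dry film with a light roller pass, leaving 2 to 3 mm of sealing margin. Adhesive can sag into a 40 µm channel, so choose the thinnest tape, ideally about 25 µm, and cut a window over the reagent. Let the bond build overnight.

The main risk is the wet film swelling and lifting off. Before making the batch, run three with dyed artificial sweat for four hours at 35 °C, bent around a forearm-sized bottle. Check that they fill, since the adhesive is hydrophobic, and compare the lactate response with an unsealed spot.

If the edges lift, try 30 seconds of plasma on the film before adding reagent, or extend the cover into a taped border around the patch. If the channels swell shut, crosslink the film further or cast them deeper. Make about forty to allow for rejects.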